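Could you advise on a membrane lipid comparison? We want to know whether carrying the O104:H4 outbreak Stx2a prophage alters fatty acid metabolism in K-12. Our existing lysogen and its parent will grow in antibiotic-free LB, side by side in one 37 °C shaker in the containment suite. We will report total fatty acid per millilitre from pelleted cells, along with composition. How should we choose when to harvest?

Temperature is the usual worry with fatty acids, but your shared shaker takes care of that.

I would think harder about treating a pellet as a record of everything the culture made. When cells carry a dormant agent that can break them open, waiting longer may subtract material, and whatever remains comes from a selected remnant.

In your experiment the prophage could empty cells into the supernatant that you discard. A late harvest would then give too little fatty acid per millilitre, which you might report as reduced synthesis. Its composition could reflect survivors and debris.

This particular lysogen can track its parent through exponential growth in LB and then lose density soon after stationary phase begins, ending at about 10-30% of the parent's optical density (OD). The prophage apparently induces without any help. The evidence is narrow, and does not extend to all Stx2a phages: 933W lysogens can release no detectable phage when left uninduced.

Choose your harvest from a 24-hour pilot curve, using the vessels and shaking speed intended for the real experiment. Note the peak and any decline. Use qPCR to compare phage copies per chromosome in the exponential starter, at the candidate harvest and in the final culture, sampling before centrifugation. Repeat this for any other medium. Then collect both strains at the same mid-exponential OD, well ahead of the peak, at a point where the curves overlap and the copy ratio remains near its starting value.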